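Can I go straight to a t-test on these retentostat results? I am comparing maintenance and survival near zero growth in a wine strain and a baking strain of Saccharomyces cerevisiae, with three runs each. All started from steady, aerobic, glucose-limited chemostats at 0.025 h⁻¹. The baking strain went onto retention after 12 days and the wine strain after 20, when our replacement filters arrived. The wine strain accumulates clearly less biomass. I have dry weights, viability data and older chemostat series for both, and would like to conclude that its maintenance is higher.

Normally people accept any culture past five volume changes and test the strain difference, but that criterion only describes replacement of the medium. Your strains also differ in chemostat age. Dilution rate times hours gives 7.2 volume changes for one and 12 for the other, and no t-test can separate that from strain.

In recombinant Komagataella phaffii, around a week more at this dilution rate can nearly double maintenance during retention and lower viability and yield, although few generations are added. The evidence is slim and the mechanism unknown, so do not assume that factor for Saccharomyces or use it as a correction. Do match durations as a precaution.

1. Keep the existing groups separate and label them with their durations. The longer phase may have raised maintenance and reduced survival, so your conclusion is provisional.

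2. Choose an earliest and a latest switch time, and repeat the wine strain at 12 days with steady state confirmed. This matters most. Plan inoculation backward from the switch, and postpone it if filters are missing.

3. To learn how much delay your yeast tolerates, compare replicates of one strain at two or more durations. Your repeats will provide that comparison for the wine strain.

4. Fit every accumulation curve to qS = μ/YXS + mS + qP/YPS. The q terms are glucose uptake and production per viable biomass, μ is growth rate, mS is maintenance, and the Y terms are maximum yields. Drop the last term if products are negligible. Use viability throughout and model death, because retained dead cells still count toward dry weight.

5. Predict each curve from that strain's slow chemostats. Regress product-corrected uptake on growth rate, three neighboring dilution rates at a time, and use the parameters where they settle. Without much death or production, viable biomass tends toward perfusion rate × feed glucose concentration/mS. If a run falls short, look at chemostat age, leaking filters and feed errors before blaming the strain.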